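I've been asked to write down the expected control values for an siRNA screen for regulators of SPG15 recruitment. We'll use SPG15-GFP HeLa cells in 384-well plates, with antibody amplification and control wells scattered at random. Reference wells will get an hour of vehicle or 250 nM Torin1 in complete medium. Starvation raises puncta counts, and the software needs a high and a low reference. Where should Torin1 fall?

Edge effects are the standard anxiety with these plates, but random placement keeps them from favouring either control.

What bothers me more is that I'm about to predict a protein's whereabouts from another protein's activity alone. An inactivated molecule still exists, and if it stays on its binding site, newcomers may fare worse than if it had gone. I remember that a yeast mutant with a weak grip on its partner can look unduly feeble in a temperature-sensitive host, possibly because the heat-disabled native protein never lets go.

Here the sitting tenant would be mTORC1, and the newcomer AP-5/SPG11/SPG15, both relying on Rag GTPases. If I entered Torin1 as the high reference, I'd invert the scale and label losses as gains.

I couldn't deduce the sign from crowding alone, since TFEB accumulates on lysosomes with Torin1. For this complex in HeLa, though, it's known. Starvation releases mTORC1 and boosts recruitment, while an hour of inhibitor keeps mTORC1 docked and removes even basal puncta, perhaps by exclusion.

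I'll enter Torin1 as below vehicle, with no fold change promised. An hour of starvation will be the high reference, and an hour of 100 nM wortmannin the floor, since the complex also needs PI3P. On the pilot plate, I'll verify mTOR's location by staining it with LAMP1.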